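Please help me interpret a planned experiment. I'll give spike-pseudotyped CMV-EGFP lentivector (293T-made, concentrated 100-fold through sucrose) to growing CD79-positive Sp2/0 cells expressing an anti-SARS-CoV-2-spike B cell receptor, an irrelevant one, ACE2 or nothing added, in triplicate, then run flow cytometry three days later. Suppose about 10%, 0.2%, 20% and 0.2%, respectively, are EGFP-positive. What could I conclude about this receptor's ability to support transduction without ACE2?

Let's ask what makes EGFP a transduction readout. The assay was established in dividing cell lines, and relies on newly made protein outshining whatever arrives with the inoculum. Our concentrated vector could carry EGFP from the producer cells, and a spike-specific receptor would capture it while the irrelevant receptor would not. That control therefore cannot exclude carryover.

But how much would survive? Sp2/0 cells divide quickly, so three days gives us roughly three to five doublings, or eight- to thirtyfold dilution. Captured material also goes towards lysosomes, where EGFP is quenched and degraded. Keeping a tenth of the cells positive would take an enormous initial load, so these cells suit the assay. A reverse-transcriptase inhibitor would provide easy confirmation.

Could endogenous ACE2 be helping? These are mouse cells, mouse ACE2 works poorly with ancestral spike, and both negative controls sit at 0.2%, so we have little reason to think so.

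We can conclude that this receptor supports spike-dependent vector transduction without added ACE2, at about fiftyfold over background and half the positive fraction seen with ACE2 at this dose. That applies to this engineered line and does not establish productive SARS-CoV-2 infection of natural B cells.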